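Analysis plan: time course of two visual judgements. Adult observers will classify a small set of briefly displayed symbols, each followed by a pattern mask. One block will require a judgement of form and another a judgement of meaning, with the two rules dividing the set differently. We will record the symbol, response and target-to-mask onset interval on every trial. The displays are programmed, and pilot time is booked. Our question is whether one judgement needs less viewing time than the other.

The comparison will proceed only once individual symbols are similarly detectable. Calibrating pooled accuracy is insufficient, because when poorly seen symbols share an answer under one rule, an apparently empty display suggests that answer.

The pilot will require present/absent reports, with 50% blanks, a jittered mask position and interleaved intervals spanning chance to ceiling. We will compute d′ = z(hits) − z(false alarms) per observer, symbol and interval, using shared blanks and bootstrapped confidence intervals. Where symbols differ at intermediate intervals, we will alter their contrast and retest. Final settings will apply to both judgements.

Residual bias will be estimated as (c − 0.5)(b − a)/2, where a and b are the probabilities of seeing two equally frequent categories and c is the proportion of unseen trials assigned to the first. It must be small relative to the expected effect.

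Matching has not been directly tested as a remedy, so we will retain a detection block and inspect errors by symbol. Matching also cannot equate the features each judgement requires.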